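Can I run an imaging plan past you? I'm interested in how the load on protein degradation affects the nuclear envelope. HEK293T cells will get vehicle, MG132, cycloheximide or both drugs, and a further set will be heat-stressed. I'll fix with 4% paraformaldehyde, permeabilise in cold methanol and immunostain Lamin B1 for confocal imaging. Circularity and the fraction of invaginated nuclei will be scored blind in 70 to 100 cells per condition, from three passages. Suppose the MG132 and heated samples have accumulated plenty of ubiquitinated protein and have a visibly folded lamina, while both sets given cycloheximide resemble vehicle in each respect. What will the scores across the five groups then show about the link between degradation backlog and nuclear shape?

Your comparison assumes that processing affects all five groups equally, so I'd first ask whether stressed nuclei might buckle more in methanol. Crosslinking beforehand largely fixes their shape, however, and mild shrinkage is unlikely to create obvious folds only in the stressed groups.

The treatments also differ in more than backlog. Heat and MG132 have other effects, and cycloheximide blocks the production of stress-induced proteins as well as proteasome substrates. Still, two different stresses give the same pairing of backlog and folding. The combined treatment retains MG132 but loses both, arguing against a direct drug effect on the lamina, while cycloheximide alone shows no independent rounding that could disguise folds. A particular newly made protein could be the mediator, which limits the mechanistic claim without undoing the link.

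You should see lower circularity and more invaginated nuclei with MG132 and heat, while cycloheximide alone and the combination score near vehicle. Nuclear deformation will thus track the accumulation of ubiquitinated protein, and the MG132 effect will depend on ongoing translation. That supports degradation backlog as a driver of lamina folding, though it doesn't show that the accumulated proteins deform the envelope directly.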